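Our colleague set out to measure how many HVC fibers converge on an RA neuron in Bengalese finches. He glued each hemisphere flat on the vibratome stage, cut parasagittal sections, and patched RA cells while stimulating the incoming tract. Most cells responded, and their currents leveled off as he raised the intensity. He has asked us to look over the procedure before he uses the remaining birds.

The main thing to settle is the cutting plane. A plateau shows only that he recruited the fibers still connected. Even when HVC and RA lie equally far from the midline, their axons need not stay in that plane, and severed axons go uncounted.

In zebra finches, a tilt of about 26° appears to preserve more inputs. The evidence is thin and the angle is specific to that species, so he must find his own, as follows.

1. Divide a pilot brain at the midline and mount one hemisphere flat. As a first guess, glue the other to a 26° ramp, medial face on the slope and dorsal edge downhill.
2. Cut at 300 µm and select the slice with the most RA and the most incoming fibers.
3. Hold cells at −70 mV with fast inhibition blocked. Stimulate the tract about 1 mm dorsal to RA, ideally using an array to find the most effective electrode pair.
4. Measure single-fiber currents from the successes at intensities giving 25–75% failures. Accept a current as maximal only when tripling the stimulus adds nothing.
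5. Compare the planes under identical conditions across several birds. The one giving larger maximal currents with similar single-fiber currents retains more inputs. If the ramp brings no gain, check its direction and try neighboring angles.
6. Fix the best geometry for all remaining birds, since uneven preservation can pass for a biological difference.
7. Divide each cell's maximal current by the age-matched mean single-fiber current. As a cross-check, average the within-cell ratios of single-fiber to maximal current and take the inverse.

He should report the counts as lower bounds that assume linear summation, because even the best plane cuts some axons.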